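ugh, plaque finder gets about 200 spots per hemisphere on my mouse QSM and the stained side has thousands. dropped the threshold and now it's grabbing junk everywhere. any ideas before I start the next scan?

Put the threshold back, because 200 against thousands is probably about right. Most mouse plaques are a few tens of microns across, at or below typical voxel sizes, so QSM mainly catches the large or high-contrast ones. Lowering the threshold mostly adds noise, vessels and streaks.

Before scanning, measure plaque diameters on the stained side and count only those at least one or two voxels wide. Compare densities in matching regions, allowing for section thickness. If that brings you close, the finder is fine.

If big plaques are still missing, look at the late-echo magnitude and R2* images. Spots visible there but absent from QSM suggest oversmoothing or an eroded cortical mask, so ease off both. Check that the finder accepts both signs, too, since plaques can be diamagnetic or paramagnetic depending on their iron. With multi-echo data, try it on the diamagnetic map from DECOMPOSE, where iron cancels less of the plaque contrast. Reject tubular objects as likely vessels, and set the threshold on a wild-type brain if you have one.

For the next scan, spend any extra time on smaller isotropic voxels, around 30 to 50 µm for fixed tissue if SNR allows, with echoes out to roughly the tissue T2*. Degas the sample, as tiny bubbles make convincing plaques. If you're mid-cohort, keep the protocol as it is, since coarser voxels sharply cut counts and can make the same fixed cortex look richer in iron on DECOMPOSE maps.

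Report the count as MRI-visible plaques and let the stain provide total burden.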